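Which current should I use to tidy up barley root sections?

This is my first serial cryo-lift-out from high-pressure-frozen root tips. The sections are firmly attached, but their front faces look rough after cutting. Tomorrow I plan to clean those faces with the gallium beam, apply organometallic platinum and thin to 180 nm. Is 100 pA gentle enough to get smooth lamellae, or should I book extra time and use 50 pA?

Accepted answer: You can use 1 nA, provided you cap the tops first. With bare tops, either of your currents can still leave curtains, meaning streaks of uneven thickness. Top irregularities apparently get milled into the face, making its coating patchy.

Point the tops at the gas injector and apply platinum for roughly 20 seconds. Run a cleaning cross-section down through the cap, return to about 10°, and give the faces roughly 60 seconds of platinum.

Not every lab sees a benefit, so try one section. If grooves remain, inspect the cap before reducing current.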